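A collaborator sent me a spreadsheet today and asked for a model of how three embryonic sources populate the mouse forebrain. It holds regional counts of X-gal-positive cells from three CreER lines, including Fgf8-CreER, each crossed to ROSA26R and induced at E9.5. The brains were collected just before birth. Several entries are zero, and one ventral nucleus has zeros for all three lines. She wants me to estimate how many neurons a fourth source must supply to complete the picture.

The fourth source would be calculated by subtraction, so every neuron our labeling missed would be credited to it. I could create an entire progenitor pool out of detection failures. Each count depends on Cre having switched the allele on and on descendants continuing to express it.

What do I need before fitting anything? Above all, I need evidence of timely, efficient recombination. ROSA26R is capable of marking most adult forebrain neurons, and one injection day is unlikely to suit three drivers equally. I will ask whether each is active before this nucleus's neurons are born, request removal of any retained neomycin cassettes, and propose injections on neighboring days. Marking follows about half a day to two days later, and for Fgf8 I particularly want E8.5.

If the zeros survive, I need each driver bred independently to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. The former shows the progenitors, while the latter gives a second view of neurons only. We should compare E18.5 brains at equivalent planes under one tamoxifen regimen. Signal confined to the Tau cross would flag a false zero, once no-tamoxifen animals and Cre in situs had excluded stray labeling.

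Could I just scale the counts up? No. The suggestion that ROSA26R misses neurons, even prenatally, is qualitative, has no known mechanism, and comes from Fgf8-CreER and Fgf17-CreER lineages. Other groups see broad labeling, so we have to check each of her lines.

For mature cell types, I will request marker co-stains in Tau mice around six weeks old. With D double-positive, R reporter-positive and M marker-positive cells, D/R describes the lineage's makeup and D/M its labeled share of a subtype. My model needs D/M, whose largest values also roughly bound recombination efficiency from below.

I will tell her that these drivers, this timing and this reporter detected no contribution to the nucleus. Its origin stays unassigned for now.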